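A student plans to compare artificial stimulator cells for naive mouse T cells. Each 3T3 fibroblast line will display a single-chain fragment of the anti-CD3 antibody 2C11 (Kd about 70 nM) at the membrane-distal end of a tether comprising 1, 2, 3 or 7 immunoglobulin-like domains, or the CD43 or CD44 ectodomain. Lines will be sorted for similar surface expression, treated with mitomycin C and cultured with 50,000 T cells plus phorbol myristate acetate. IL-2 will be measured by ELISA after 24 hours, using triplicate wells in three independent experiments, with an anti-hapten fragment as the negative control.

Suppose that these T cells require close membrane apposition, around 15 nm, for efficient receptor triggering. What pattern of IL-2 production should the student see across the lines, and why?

The signal starts with a fragment that must fold, reach the surface and bind CD3. A long tether could spoil its folding or hide it, which would mimic a length effect. However, the fragment folds as its own unit, sits at the exposed tip, and is matched by sorting, which discounts material retained inside the cell. Explaining a near-complete loss of response would take a large binding defect across unrelated tethers, which is unlikely. Soluble CD3 binding or conjugate counts could confirm this.

Binding must then become signalling. Allowing roughly 4 nm per domain and 7 nm for the fragment plus CD3, one or two domains give a gap of about 11 to 15 nm, three about 19 nm, and seven over 30 nm. Extended CD43 and CD44 should also hold the membranes apart. Wider gaps admit the bulky phosphatase CD45, which reverses receptor phosphorylation. PMA could mask this if it sufficed alone, but it supplies only the PKC and Ras arm, and IL-2 still needs receptor-driven calcium and NFAT.

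Finally, activated T cells consume some IL-2 before the ELISA. At 24 hours this may trim the values, but it is unlikely to reorder them.

The student should therefore see IL-2 fall as the tether lengthens. It should be highest with one domain, similar or somewhat lower with two, clearly reduced with three, and low or near the anti-hapten background with seven domains, CD43 and CD44. Tether flexibility may soften the decline, but the long ligands should bind while triggering poorly.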